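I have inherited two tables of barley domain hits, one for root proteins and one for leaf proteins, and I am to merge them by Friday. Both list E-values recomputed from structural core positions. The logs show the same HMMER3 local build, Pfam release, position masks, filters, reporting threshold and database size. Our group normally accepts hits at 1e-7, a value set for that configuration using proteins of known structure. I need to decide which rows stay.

Is there any reason these tables would need different thresholds? There would be if one came from HMMER2 glocal and the other from HMMER3 local. Once only fold-critical positions are scored, the wrong-superfamily matches that HMMER3 reports tend to have smaller E-values, so a shared threshold lets through unequal fractions of them.

But my logs show a single program with a single configuration. Root and leaf only describe where the proteins came from, and the scoring takes no account of tissue. Our threshold was also established for this very setup, so nothing calls for a fresh calibration.

I will do the ordinary thing. I will concatenate the tables with a column for tissue, keep rows with core E ≤ 1e-7, and collapse duplicates that have the same protein, model and coordinates. Where a protein occurs in both tissues, I will retain both labels. The configuration and threshold will go in the file header, and then the list can go out on Friday.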